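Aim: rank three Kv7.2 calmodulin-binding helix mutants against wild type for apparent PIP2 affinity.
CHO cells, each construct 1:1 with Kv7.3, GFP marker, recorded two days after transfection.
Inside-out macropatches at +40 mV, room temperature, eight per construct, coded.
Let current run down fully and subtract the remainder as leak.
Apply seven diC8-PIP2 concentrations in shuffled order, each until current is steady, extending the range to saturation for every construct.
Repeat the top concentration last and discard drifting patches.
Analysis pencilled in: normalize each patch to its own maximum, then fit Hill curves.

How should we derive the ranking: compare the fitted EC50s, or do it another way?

The word that matters in the aim is apparent. An EC50 for diC8-PIP2 reflects lipid partitioning, binding and the coupling of binding to opening. It cannot isolate a binding constant, but it is the usual meaning of apparent affinity, and partitioning should be similar across constructs in the same cells at the same temperature.

Would normalizing each patch distort that number? It would if a weak mutant never reached its plateau and its largest response were treated as maximal. Here the range extends to saturation for every construct. Dividing by a true maximum removes differences in channel number and maximal opening without moving the midpoint, so a poorly expressed mutant can still be ranked fairly.

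Native PIP2 could shift the curves by contributing an unknown starting dose, but full rundown removes that contribution as far as the current can show. Because these channels need PIP2 to open, the remainder is a reasonable estimate of leak. Waiting for steady current deals with slow equilibration, and shuffling keeps concentration from tracking time.

Calmodulin deserves thought, since helix mutants might lose it more readily after excision. Progressive loss that changed the maximal response would show in the repeated top concentration, and those patches are discarded. A stable difference in calmodulin occupancy could remain, but it would be part of how the mutation alters apparent affinity under these conditions.

Could Kv7.3 conceal the mutants? Wild-type Kv7.3 alone passes little current, so substantial macropatch currents should come mainly from heteromers. Its subunits may soften the differences, but they are the common background for all four constructs. Recording at +40 mV, normally near the top of the activation curve, also limits the influence of modest shifts in voltage dependence.

Compare the fitted EC50s as planned. Fit each patch separately and rank the constructs by mean log EC50 with confidence intervals, the lowest indicating the highest apparent affinity and unresolved differences reported as such.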